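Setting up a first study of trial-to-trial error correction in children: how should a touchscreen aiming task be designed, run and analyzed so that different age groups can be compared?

I'd use a shuffleboard game in which children swipe a puck toward a target line, the puck disappears, and only its landing point is shown. Secretly add small random shifts to that feedback and measure how much the next swipe compensates. Imposed shifts matter because younger children are more variable, and correction estimates based on natural errors confound noise with learning.

Start with ages 6 to 7, 9 to 10 and adults, about 25 per group, then check that number by simulation after piloting five or so each. Give 20 practice trials, 30 baseline trials and four blocks of 40, aiming for under 20 minutes. In the pilot, check that signed errors level off near zero before baseline at every age, and lengthen practice if they don't. Otherwise, children still learning how far a swipe sends the puck will look more variable than they are. Draw shifts independently on each trial, with an SD near the youngest group's baseline SD, and use the same range for everyone. If the youngest can't manage that many trials, a step shift lasting 20 trials gives a clearer signal, though it invites deliberate strategies.

Keep the tablet, feedback timing and instructions identical, adjust the seat height, and require the dominant index finger. Award stickers for finishing blocks so that rewards don't depend on skill. Log raw touches and timestamps, and test palm rejection beforehand, since children often rest a hand on the screen.

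For analysis, regress the change in unshifted landing position from one trial to the next on the shift just seen, including the preceding shift as a covariate. The negative of the slope is the correction rate. Use a mixed model with a shift by age group interaction and random slopes per child, and report baseline variability separately. Avoid simply regressing change on total error, because random scatter alone looks like correction.

Set exclusion rules in advance, scale outlier limits to each child's spread, and drop pairs spanning breaks or aborted trials. Before recruiting, simulate groups with equal correction rates but different noise, and confirm that your analysis finds no age difference.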